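What does a reproducible result leave untested?

Neuroscientists ask which layer of an artificial network best matches a brain region's responses to sound. The winning layer can recur in fresh listeners yet change with the comparison metric, because one metric reweights the network's features and another does not.

Immunologists rank vaccines by how strongly rabbit antibodies inhibit parasites. Stored samples can reproduce their original potency while a new cohort, given an identical vaccine, yields a different value. The reason is unknown.

In both, repetition preserves the very thing on which the answer depends.

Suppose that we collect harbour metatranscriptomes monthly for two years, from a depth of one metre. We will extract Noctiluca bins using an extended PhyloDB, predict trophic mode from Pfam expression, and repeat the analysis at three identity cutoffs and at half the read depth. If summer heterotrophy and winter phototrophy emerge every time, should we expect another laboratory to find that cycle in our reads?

We should not count on it. The cutoffs and depths resemble extra listeners or repeated assays, while the database occupies the place of the metric or cohort. Probably because reference gaps are mistaken for unexpressed genes, a laboratory using EukProt could find phototrophy all year. We might be announcing a cycle that belongs to the reference.

Because the binning database can settle the predicted mode, repeat the analysis with EukProt at identical settings and display both series. A switch confined to one is unresolved. Then total each bin's expression by KEGG pathway, setting photosynthesis and carbon fixation against digestion and autophagy. Do this even where calls agree: winter phototrophy is doubtful if photosynthesis transcripts are scarce, especially as temperate Noctiluca is a known heterotroph.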